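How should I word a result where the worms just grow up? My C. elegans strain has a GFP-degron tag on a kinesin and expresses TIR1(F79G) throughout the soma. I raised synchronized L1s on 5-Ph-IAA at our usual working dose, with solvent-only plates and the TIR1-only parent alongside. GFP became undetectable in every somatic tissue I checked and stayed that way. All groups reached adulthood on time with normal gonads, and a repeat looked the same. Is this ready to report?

Yes, it is ready to report as a depletion result. There is an extra requirement for people using wild-type TIR1, whose two usual ligands, IAA and K-NAA, can give different developmental outcomes even when both clear GFP. They need to try each at 4 mM, with matched controls, before believing a negative.

You have the F79G variant, which was engineered to respond to 5-Ph-IAA. You never faced the choice between those two auxins, and that advice does not cover your system. Stay with the ligand your TIR1 was designed for.

Your solvent control, parental control, imaging and repeat are the usual checks. I would write, "No requirement for larval development was detected after somatic depletion using TIR1(F79G) and 5-Ph-IAA." Add the dose, the promoter driving TIR1, the age at first exposure, the animal counts and the tissues imaged.

As with any degron, an amount of protein too small to see might still do the job. If your paper depends on the kinesin being entirely dispensable, confirm that with a null allele.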